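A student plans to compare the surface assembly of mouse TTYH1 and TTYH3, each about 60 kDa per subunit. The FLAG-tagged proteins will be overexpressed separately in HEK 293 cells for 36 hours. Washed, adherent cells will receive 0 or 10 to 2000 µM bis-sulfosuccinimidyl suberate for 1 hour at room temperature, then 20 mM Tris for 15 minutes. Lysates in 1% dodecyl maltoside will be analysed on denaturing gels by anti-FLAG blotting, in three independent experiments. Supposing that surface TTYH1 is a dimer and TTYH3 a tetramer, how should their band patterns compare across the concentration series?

I picture a TTYH subunit at the surface when the reagent arrives. The cross-linker is charged and stays outside, so only extracellular amines react. A partner subunit is held nearby throughout the hour, while the reagent gradually hydrolyses, and room temperature slows membrane traffic. Tris then quenches what remains before detergent exposes the interior. Even if the complex falls apart in dodecyl maltoside, its covalent links preserve the surface arrangement.

Could my subunit instead be joined to an unrelated neighbour, making a dimer look larger? It will meet other proteins, but the linker spans only about 1.1 nm, and brief encounters with assorted partners should mostly yield a faint smear at high doses. To mimic a tetramer, a particular endogenous partner would have to be abundant enough to match an overexpressed protein and add about the right mass. That seems unlikely, especially if bands appear at low doses and at regular multiples of the monomer.

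I also think about subunits still in the endoplasmic reticulum or Golgi after 36 hours of overexpression. They carry FLAG but never meet the reagent, so they will run as monomers whatever their assembly. This pool could be substantial, but it only weakens the cross-linked bands without moving them.

I therefore expect both proteins to run mainly at about 60 kDa without cross-linker. As the concentration rises, TTYH1 should gain a band near 120 kDa that strengthens and plateaus, with no prominent species above it. TTYH3 should show the 120 kDa band first, then bands near 180 and 240 kDa, shifting towards 240 kDa at the highest doses. The trimer may be faint if it assembles as a dimer of dimers. Some monomer should persist for both, and glycosylation may raise the apparent masses, so the distinguishing feature is a ladder ending at two subunits for TTYH1 and four for TTYH3.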